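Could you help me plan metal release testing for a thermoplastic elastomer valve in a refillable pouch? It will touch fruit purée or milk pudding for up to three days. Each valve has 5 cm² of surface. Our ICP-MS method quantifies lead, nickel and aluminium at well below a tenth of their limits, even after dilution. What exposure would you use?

People usually fear that so small a part will give too little signal, but your quantification limits dispose of that.

Look instead at the range of contents you must cover. When liquids differ in kind, there may be no single harshest one, because each frees some ingredients of a material better than others.

For purée you would naturally use 3% acetic acid. Extending that result to pudding could approve a valve that fails in the dairy simulant, 50% ethanol. Elastomers sometimes shed much more nickel or lead into ethanol, conceivably along with organic additives, whereas aluminium usually favours acid.

As acid doesn't always give the worst result, put separate replicate valves into each liquid, using 10 mL per valve in polypropylene tubes, with blanks for both. Hold them at 40 °C for all ten days, since lead in ethanol can be unmeasurable after one day and excessive by the tenth. Then set each element's larger result against its limit.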